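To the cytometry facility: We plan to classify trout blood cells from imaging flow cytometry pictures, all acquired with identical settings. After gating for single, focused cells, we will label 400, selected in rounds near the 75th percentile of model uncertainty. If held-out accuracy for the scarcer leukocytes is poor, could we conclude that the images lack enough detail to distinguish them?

Inconsistent imaging settings are an easy explanation to dismiss, since yours will be fixed.

Your conclusion would blame the measurement, though, when the learner had been shown just one tier of difficulty. That restriction probably withholds both the most revealing examples and a broad view of the population. Your scarce leukocytes may sit above the chosen tier, so adequate images could appear uninformative.

In doublet-filtered single-cell expression data, selecting near the 75th percentile loses to random sampling, and selecting the most uncertain cells wins. For images this is only a suspicion, so check it. Keep your gates for removing artifacts. On an annotated image set, compare your band, random picks and the ten most uncertain cells per round, using equal budgets and balanced accuracy over about ten splits. If the band is responsible, the other rules should do better. In that case, train with the winner before judging the images.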